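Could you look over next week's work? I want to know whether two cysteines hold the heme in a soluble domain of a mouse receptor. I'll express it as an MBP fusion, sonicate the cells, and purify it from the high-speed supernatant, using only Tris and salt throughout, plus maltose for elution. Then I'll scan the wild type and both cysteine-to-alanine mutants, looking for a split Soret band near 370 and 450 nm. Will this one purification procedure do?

Yes, it will. A second procedure matters for membrane proteins purified in detergent, where the conditions can change the apparent ligands. An MBP-fused transferrin receptor fragment, for instance, shows its two-thiolate split band with a Triton X-100 recipe and mostly lacks it with a dodecyl maltoside recipe. Your domain is soluble and never meets detergent, so you have no such comparison to make. Purify the three proteins side by side in your planned buffer, blank against that buffer, and see whether the wild type has a split band that each mutation removes.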